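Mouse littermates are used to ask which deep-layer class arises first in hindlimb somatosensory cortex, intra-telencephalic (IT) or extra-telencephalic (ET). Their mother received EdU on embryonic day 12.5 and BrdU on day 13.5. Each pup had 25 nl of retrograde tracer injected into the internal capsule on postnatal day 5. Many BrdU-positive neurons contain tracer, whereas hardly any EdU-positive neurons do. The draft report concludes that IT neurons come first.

**1. Does the conclusion follow?**

No. Small capsule injections miss the day 12.5 cohort, which is also non-callosal. Calling it IT can reverse the apparent order.

**2. How should IT neurons be identified?**

Saturate the corpus callosum with fluorescent cholera toxin B on postnatal day 5, before transient IT axons disappear. Score labeled neurons in the opposite hemisphere on day 10.

**3. What should be compared?**

Compare the callosally labeled share of birth-dated excitatory neurons across birth dates within each layer, adding day 14.5. Report cells unlabeled by either route separately.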